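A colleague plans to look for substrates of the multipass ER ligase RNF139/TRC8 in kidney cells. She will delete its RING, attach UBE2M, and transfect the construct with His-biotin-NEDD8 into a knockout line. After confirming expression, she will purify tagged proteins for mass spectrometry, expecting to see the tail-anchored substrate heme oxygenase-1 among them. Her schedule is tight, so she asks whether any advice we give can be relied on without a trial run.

The plan needs more than one fusion and more than an expression check. With the ER ligase AMFR, a RING-deleted fusion is expressed but tags little, whereas short cytosolic CUE and CUE+G2BR fusions tag more, including a membrane-anchored substrate. She should add short, RING-free cytosolic pieces of RNF139 to her cloning now.

She can rely on three things without testing them. Expression does not prove that a fusion labels, a membrane substrate does not always require an anchored fusion, and nickel followed by streptavidin works for purification.

She cannot rely on short fusions winning. The AMFR result is unexplained and isn't established for other ligases, particularly those lacking a CUE domain, as hers does. Her substrate may also be recognized within the membrane.

She should therefore express all versions side by side, with unfused RNF139, unfused UBE2M and a binding-defective fusion as controls, and blot for expression, total conjugates and modified heme oxygenase-1. Keep that pilot in the schedule, advance only fusions that raise total labeling and modify the substrate, and redesign otherwise.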